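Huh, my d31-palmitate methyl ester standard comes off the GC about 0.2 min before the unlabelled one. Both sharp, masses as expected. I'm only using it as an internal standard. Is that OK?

Yes, that's normal and fine for an internal standard. Heavily deuterated chains interact slightly more weakly with the stationary phase, so they elute earlier, and 0.2 min is reasonable for 31 deuteriums.

Just make sure your integration and any SIM windows cover both peaks, and calibrate against known amounts of the unlabelled ester, since the two won't necessarily give identical responses.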